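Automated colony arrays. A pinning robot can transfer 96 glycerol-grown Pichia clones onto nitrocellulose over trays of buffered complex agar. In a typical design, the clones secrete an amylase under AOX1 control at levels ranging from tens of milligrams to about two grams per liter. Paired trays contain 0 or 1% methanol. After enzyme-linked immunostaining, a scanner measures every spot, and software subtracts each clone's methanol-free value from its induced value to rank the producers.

This subtraction can put the best producers last. A strong secretor may stain maximally on both trays and score near zero, while a weak one darkens only with methanol and scores well. The probable cause is partial AOX1 derepression after glycerol, with enough protein accumulating to saturate the stain. Scanner adjustments cannot undo saturation on the membrane.

Pin an empty-vector strain on every tray and calculate instead:

Signal = clone darkness − mean empty-vector darkness on the same membrane.

Incubate methanol-free trays separately, wash away the cells, and develop all membranes equally. Dark empty-vector spots point to endogenous enzyme activity or nonspecific antibody binding.

Retain every clone that is dark on both trays. Rank these, along with any others that reach maximum darkness, by Western blotting serial dilutions of supernatants from induced cultures of equal density. Expect visible dose responses only from weaker clones, at roughly 0.05–0.2% methanol.

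Full staining without methanol is not well documented, so check a known high producer on paired trays before processing the collection.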